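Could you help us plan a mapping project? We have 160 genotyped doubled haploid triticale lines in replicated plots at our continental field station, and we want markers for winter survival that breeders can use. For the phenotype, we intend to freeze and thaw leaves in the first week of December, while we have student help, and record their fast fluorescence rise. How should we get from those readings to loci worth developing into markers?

Move the leaf collection to late winter, once the plots have endured weeks of frost but have not resumed growth. December readings generally relate weakly to survival, so even a convincing locus for them could be useless to breeders.

1. Take roughly ten uninjured leaves per line across plots, and bag them with ice. Cool in darkness from 0 to −18 °C at 1.5 °C hourly, hold four hours, and rewarm equally slowly to 2 °C. Read after 30 dark minutes at room temperature.
2. Export reaction-center densities (RC/CSo, RC/CSm), trapping (TRo/CS) and electron transport (ETo/CS), and average by line.
3. Before touching the genotypes, confirm that each correlates negatively with dissipation, Fo − TRo/CS, within the sampling date. Positive or mixed signs point to insufficient acclimation and call for a later harvest.
4. Map the four traits from a passing run, using permutation thresholds. Prioritize loci where the same parental allele raises all four.
5. Test lines with contrasting alleles for whole-plant regrowth and field survival before releasing markers. The sign check rests on limited, retrospective evidence, so passing it does not validate a locus.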